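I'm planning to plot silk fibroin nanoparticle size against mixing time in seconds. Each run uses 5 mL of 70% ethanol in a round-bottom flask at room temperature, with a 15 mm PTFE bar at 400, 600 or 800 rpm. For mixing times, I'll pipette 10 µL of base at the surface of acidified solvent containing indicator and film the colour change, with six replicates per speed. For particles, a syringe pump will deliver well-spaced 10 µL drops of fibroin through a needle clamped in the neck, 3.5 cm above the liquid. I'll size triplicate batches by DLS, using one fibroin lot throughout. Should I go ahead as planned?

Your plot needs the time measured with indicator to describe the mixing that a fibroin drop experiences. Much of the design supports that, since the flask, solvent volume, bar, speeds and added volume all match. One fibroin lot removes a major source of size variation, well-spaced drops limit interaction between additions, and your replication should show whether the speeds differ.

The two liquids arrive differently, though. The base is released at the surface, while the fibroin falls 3.5 cm and lands at about 0.8 m/s. For comparison, the tips of your bar move at about 0.3 to 0.6 m/s. A 10 µL drop is about 2.7 mm across, and at that speed its inertia comfortably exceeds surface tension. It can open a cavity and drive material well into a pool that is probably only around a centimetre deep, depending on your flask. The fibroin thus gets an initial burst of mixing that is largely independent of the stirrer, just as contact with ethanol begins to form particles.

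Pipetted base gets a different start, determined by your thumb and where you hold the tip. It may linger near the surface or in the central vortex before the stirring disperses it. Your measured times could therefore differ from those of a falling drop, probably most at 400 rpm, where the stirrer contributes least. That would distort the shape of the plot as well as its scale, and six replicates would simply reproduce the bias. Fibroin and base also differ in viscosity, so the indicator will always be a proxy, but the delivery mismatch is avoidable.

As planned, you run a substantial risk of plotting good sizes against the wrong times. Keep the particle protocol, but measure mixing by delivering the base from the same pump and needle, at the same height and position, timing from impact. Check that those drops are still about 10 µL, since their surface tension will differ from that of the fibroin.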